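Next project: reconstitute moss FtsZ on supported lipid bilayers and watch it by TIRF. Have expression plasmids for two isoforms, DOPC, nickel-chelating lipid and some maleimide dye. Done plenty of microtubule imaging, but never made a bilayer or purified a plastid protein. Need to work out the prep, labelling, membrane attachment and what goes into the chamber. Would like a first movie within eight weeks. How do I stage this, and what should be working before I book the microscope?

Plan around alkaline, sodium-free buffers: Physcomitrella FtsZ1-2 and FtsZ2-1 aggregate at neutral pH or high salt. Test other isoforms on a small scale.

Attach one isoform through a C-terminal His tag and let the other coassemble. Spend weeks 1 to 3 expressing both without transit peptides at 18 °C, purifying by nickel and gel filtration (start at pH 9.5), and cleaving the partner's tag with 0.5 mM GDP present. Meanwhile, fuse sonicated vesicles (0.5 mg/ml DOPC, 2% nickel lipid, trace fluorescent lipid) onto plasma-cleaned glass at neutral pH, never letting it dry.

In weeks 4 and 5, label briefly without DTT. Maleimide hydrolyses and loses selectivity at high pH, so have a fluorescent fusion ready.

Book for week 6 once labelled protein pellets only with GTP, and bilayer photobleaching recovery, tethering and your scavenger all work at pH 10. Titrate 0.5 to 7.5 µM protein, 10% labelled, in 37.5 mM glycine-KOH pH 10, 100 mM KCl, 5 mM magnesium chloride, 5% glycerol, 5 mM GTP, oxygen scavenger and Trolox. Avoid EDTA, and include controls lacking GTP or nickel lipid.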